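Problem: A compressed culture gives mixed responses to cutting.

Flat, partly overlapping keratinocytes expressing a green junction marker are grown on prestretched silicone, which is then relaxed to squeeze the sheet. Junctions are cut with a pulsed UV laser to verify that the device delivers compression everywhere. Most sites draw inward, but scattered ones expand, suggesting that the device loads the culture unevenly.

Possible cause: The laser may be catching nuclei. Where flat cells overlap, a nucleus can lie under a junction that looks perfectly clear. Nuclear hits are associated with outward movement resembling tension, so a sound device could fail this test. The evidence is a correlation in Drosophila amnioserosa and needs checking in your culture.

Check: Before adjusting the device, introduce H2B-mCherry. Cut some junctions above nuclei and others well away, recording both colours before and after. Score nuclear injury with the direction of movement concealed, then count inward and outward responses in the injured and intact groups.

Remedy: Measure the spread of damage in practice shots and use it as your minimum margin. Select each target from a fresh z-stack, allowing for nuclei that intrude from neighbouring cells. List accidental hits separately, and mark earlier single-colour expansions as unresolved and possibly artefactual.

If it persists: Expansion at sites with undamaged nuclei may reflect real local tension. At that point, investigate uneven loading.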